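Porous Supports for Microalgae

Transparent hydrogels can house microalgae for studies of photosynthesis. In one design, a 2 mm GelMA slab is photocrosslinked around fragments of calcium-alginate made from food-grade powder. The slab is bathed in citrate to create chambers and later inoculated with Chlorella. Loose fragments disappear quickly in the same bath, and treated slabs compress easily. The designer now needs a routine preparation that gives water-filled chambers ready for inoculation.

The most important choice is the length of the alginate chains. Loose fragments disperse as soon as citrate captures their calcium, but embedded chains must also pass through crosslinked GelMA. Commercial material of around 170 kDa can remain after two days, even though the slab feels soft. Chains of about 16 kDa leave more readily.

To obtain them, keep 20 mg/mL aqueous alginate stirring under a cover at 80 °C for three days. Dialyze against water using a 3.5 kDa membrane, freeze-dry, and make the fragments from this powder. After curing the slab, give it 48 hours at 37 °C in 55 mM sodium citrate in phosphate-buffered saline. Rinse thoroughly before introducing algae.

That timing rests on qualitative evidence for small pieces 1 mm thick, and laboratories do not all find the same thing. A thicker slab needs its own check. Prepare full-size slabs with fluorescein-labeled alginate, including an undegraded control, and image the middle before and after the bath. Extend the leach if fluorescence remains, and test separately whether the chambers connect.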